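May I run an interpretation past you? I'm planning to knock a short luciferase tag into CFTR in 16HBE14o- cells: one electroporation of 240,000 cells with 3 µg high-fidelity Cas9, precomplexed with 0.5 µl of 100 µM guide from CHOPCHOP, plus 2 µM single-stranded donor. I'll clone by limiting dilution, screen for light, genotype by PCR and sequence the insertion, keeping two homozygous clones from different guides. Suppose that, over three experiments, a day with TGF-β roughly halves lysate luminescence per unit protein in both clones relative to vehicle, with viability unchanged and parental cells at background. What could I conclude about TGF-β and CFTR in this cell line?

I start with what makes the light. With substrate and any complementing luciferase fragment in excess, lysate luminescence follows the amount of tagged protein made from the endogenous CFTR locus. Parental cells at background show that the signal needs the tag, and if TGF-β left that protein alone, I would expect treated and vehicle lysates to read alike.

Could Cas9 mutations elsewhere produce the difference? Each clone is compared with itself, so a mutation would have to create or distort the TGF-β response. Two guides have largely different off-target sites, and high-fidelity Cas9 delivered as a short-lived complex cuts few of them. The same misleading response arising in both clones is very unlikely.

I also wonder whether the denominator or the detection chemistry could be responsible. TGF-β can alter cell size and matrix production, but total protein per cell would have to roughly double in a day to explain this, which is implausible. Unchanged viability argues against cell loss, and traces of cytokine in a lysate have no evident way to halve luciferase activity.

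I would conclude that a day of TGF-β at this dose lowers total endogenously expressed, tagged CFTR protein by about half relative to cellular protein in 16HBE14o- cells, and that untagged CFTR very probably behaves likewise. This fits the known suppression of CFTR expression by TGF-β. The measurement does not distinguish reduced synthesis from faster degradation, or establish how much surface CFTR and chloride transport change.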